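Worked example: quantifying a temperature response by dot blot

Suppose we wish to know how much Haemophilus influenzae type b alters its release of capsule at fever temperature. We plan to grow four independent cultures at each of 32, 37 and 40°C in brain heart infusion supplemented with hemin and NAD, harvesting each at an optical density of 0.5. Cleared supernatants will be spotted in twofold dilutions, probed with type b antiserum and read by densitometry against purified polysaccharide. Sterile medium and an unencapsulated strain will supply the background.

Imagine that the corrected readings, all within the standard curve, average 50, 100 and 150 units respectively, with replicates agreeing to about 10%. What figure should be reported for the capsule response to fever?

Let's first choose the comparison. Fever takes the body from 37 to 40°C, so we divide 150 by 100. The 32°C cultures resemble the cooler upper airway, and the threefold span from 32 to 40°C answers a different question.

Now, what else differs between our samples? Purified polysaccharide may stick to the membrane differently from capsule in spent broth. However, both supernatants share the same medium and cell density, so that error should largely cancel in the ratio, and parallel dilution curves would confirm it.

Growth history need not cancel. Matching optical density approximately matches biomass, but a slower culture has longer to shed capsule, and a sick one may lyse. To explain the whole increase at an unchanged release rate, growth at 40°C would have to be roughly a third slower, or lysis substantial. Some slowing is plausible, but these cultures are harvested while growing, only three degrees above their usual temperature. The 32°C cultures, which probably also grow more slowly, give the lowest reading, so time in the flask is unlikely to drive the trend. We can note the times to harvest, which would matter if we wanted a rate per hour.

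We should report a 1.5-fold increase, or about 50% more released capsule, at 40°C than at 37°C at matched culture density. The 10% scatter is well below that difference. The 32°C result goes in separately, as half the 37°C level.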